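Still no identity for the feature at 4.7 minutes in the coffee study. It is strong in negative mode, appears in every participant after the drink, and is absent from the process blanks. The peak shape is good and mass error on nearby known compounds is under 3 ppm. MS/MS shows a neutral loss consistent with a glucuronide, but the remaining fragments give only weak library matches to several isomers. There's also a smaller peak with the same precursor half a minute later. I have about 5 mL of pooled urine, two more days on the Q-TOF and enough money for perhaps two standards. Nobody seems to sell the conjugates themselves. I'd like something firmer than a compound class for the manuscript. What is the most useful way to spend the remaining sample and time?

I'd remove the glucuronide enzymatically and identify the aglycone, since those standards are much easier to buy. Hold off ordering until you've seen its spectrum.

Incubate 200 µL of urine with about 500 units of E. coli beta-glucuronidase at pH 6.8 and 37 °C for two hours, alongside a control without enzyme and an enzyme blank. Extend overnight if needed. Avoid snail preparations, whose sulfatase and esterase activities confuse the result. Ideally, collect your two peaks separately and hydrolyze each, because whole urine releases many aglycones. Different products mean isomeric aglycones, while the same product suggests different attachment sites or acyl migration.

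Use day one for this, acquiring MS/MS at about 10, 20 and 40 eV. Then buy the two best candidates. If the mass fits, ferulic and isoferulic acids or their dihydro forms are good bets after coffee, and check atractyligenin derivatives against the literature. Save day two for comparing retention and spectra and spiking the hydrolysate, using a shallow gradient that separates both standards. Keep 2 mL frozen.

A match lets you report a glucuronide of a confirmed aglycone, with the position unassigned. If a colleague has liver microsomes and UDP-glucuronic acid, making the conjugate from your standard adds strong support. If neither standard matches, report the formula, spectra and excluded candidates, and ask authors of coffee metabolism papers for a little reference material.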